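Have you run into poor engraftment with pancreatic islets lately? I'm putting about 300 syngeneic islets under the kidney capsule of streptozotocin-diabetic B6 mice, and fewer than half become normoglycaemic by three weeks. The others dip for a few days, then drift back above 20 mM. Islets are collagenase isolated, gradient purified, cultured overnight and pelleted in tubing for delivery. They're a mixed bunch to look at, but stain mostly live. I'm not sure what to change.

My best bet is that you're transplanting too little healthy islet tissue. Three hundred good syngeneic islets should cure most B6 mice, and a dip followed by relapse fits a marginal graft. I'd check these in order:

1. The count may include damaged islets and exocrine clumps, which live staining won't exclude. Handpick twice after culture, taking smooth islets of roughly 100 to 250 µm without dark centres. If many are ragged, shorten digestion by a minute or two and minimise time in the gradient.
2. Islets may be lost during delivery. Pellet gently, advance to the far pole, inject slowly in minimal volume and seal the entry. Flush the tubing into a dish afterwards and count what's left.
3. Severe hyperglycaemia may be overwhelming the graft. Use recipients around 20 to 28 mM, and give insulin for the first week or so, withdrawing it before assessment.

To separate these, transplant 300 and 500 handpicked islets from one prep into a few mice each, and test spare islets at 2.8 and 16.7 mM glucose, expecting at least a two- to threefold insulin rise. Cure in both groups implicates your previous selection, cure only at 500 suggests marginal mass, and poor secretion points to isolation. If secretion is good but both fail, have an experienced colleague watch your delivery.

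Meanwhile, 400 to 500 handpicked islets is a sensible working dose.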